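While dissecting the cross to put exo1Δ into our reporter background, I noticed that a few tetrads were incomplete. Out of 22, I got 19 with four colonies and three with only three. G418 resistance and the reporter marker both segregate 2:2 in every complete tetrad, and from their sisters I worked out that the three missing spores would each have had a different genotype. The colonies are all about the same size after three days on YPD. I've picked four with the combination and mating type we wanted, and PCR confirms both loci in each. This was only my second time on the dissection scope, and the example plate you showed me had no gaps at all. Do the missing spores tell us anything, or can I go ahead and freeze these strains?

Go ahead and freeze them. You recovered 85 of 88 spores, or 97%, which is normal viability and good work for a second dissection. The missing spores had different genotypes, both markers segregate 2:2 and the colonies are evenly sized, so nothing suggests a problem with your combination. Occasional spores fail to germinate or get lost on the needle, whoever is dissecting.

Grow each of the four from a single colony overnight in YPD, mix with sterile glycerol to 15% final, and store at −80 °C. Give each its own strain number, and use two or three in your first reporter assay so that you have independent isolates to compare.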